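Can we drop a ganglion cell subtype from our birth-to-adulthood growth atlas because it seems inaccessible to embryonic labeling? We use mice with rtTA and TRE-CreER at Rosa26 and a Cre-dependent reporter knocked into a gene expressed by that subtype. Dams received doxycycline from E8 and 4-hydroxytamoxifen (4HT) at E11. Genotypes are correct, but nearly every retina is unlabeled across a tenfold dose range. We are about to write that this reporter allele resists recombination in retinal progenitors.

**Accepted answer:** That conclusion would blame the reporter, and cost you a subtype, when the cells may never have made CreER. With this driver, doxycycline started after about E5 gives little labeling even with sensitive reporters. The unused Tet promoter seems to become epigenetically silenced, so a blank 4HT series says little about your allele.

Repeat the experiment with doxycycline beginning at E2–E4, timed from the plug. Try 1 mg/mL in drinking water from E3 to E12, and keep the single intraperitoneal injection at E11. Vary 4HT only once that schedule is fixed. Run doxycycline-only litters for background and, as a positive control, litters given doxycycline from conception plus 4HT.

Examine several litters, because even a useful sparse regimen leaves roughly a third of retinas empty. The timing evidence covers few reporters, and the mechanism is unconfirmed, so retain an E8 group for comparison. If only the early groups label, the schedule was responsible. If the positive controls are also blank, test the driver with a known sensitive reporter before judging yours.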